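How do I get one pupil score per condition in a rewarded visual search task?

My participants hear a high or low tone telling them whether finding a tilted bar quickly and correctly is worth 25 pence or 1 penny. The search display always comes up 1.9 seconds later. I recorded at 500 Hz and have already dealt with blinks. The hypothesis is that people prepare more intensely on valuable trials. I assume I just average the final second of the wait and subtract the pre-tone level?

Score how fast the pupil is growing as the display arrives. When the timing is known, people seem to leave preparation until it is needed. Because the pupil reacts with a delay, your final-second average mostly covers a period before the conditions have drawn apart. It can come out null even when growth rates clearly differ. A baseline from before the tone probably adds noise from drift, too.

Start by plotting one display-locked trace averaged across everything. Mark where its last climb begins, typically around 700 ms before onset, and commit to that point before splitting by reward.

The usual endpoint is 300 ms after onset, since thinking about the display takes roughly 400 ms to reach the pupil. If your bars could set off a light reflex, finish at about 200 ms.

Within that interval, fit a line to each participant's mean trace for each reward:

slope = Σ(t − mean t)(p − mean p) / Σ(t − mean t)²

Here t is time in seconds and p is pupil size. Subtracting a baseline leaves the answer unchanged. Compare the slopes within participants, reading a steeper climb as a sign of more preparation. Single-trial fits for a mixed model give the same mean slopes with complete data, but check their reliability.

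These timings have not been widely validated. Make sure the segment looks linear, then nudge its edges and see whether the effect keeps its sign. You can also zero the traces on the 500 ms before the display. A gap in the first 200 ms afterwards is too early for the display to have caused it, though it comes from the same climb and is not separate evidence.

Paying for performance, as you do, matters a good deal. The case for effort improves if guaranteed payment shrinks the effect, steeper climbs go with faster searches, and size differences disappear before feedback. You still cannot wholly rule out reward-related arousal. Report mean size secondarily, because simpler tasks can show effects there, and reconsider the window if you ever vary the delay.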